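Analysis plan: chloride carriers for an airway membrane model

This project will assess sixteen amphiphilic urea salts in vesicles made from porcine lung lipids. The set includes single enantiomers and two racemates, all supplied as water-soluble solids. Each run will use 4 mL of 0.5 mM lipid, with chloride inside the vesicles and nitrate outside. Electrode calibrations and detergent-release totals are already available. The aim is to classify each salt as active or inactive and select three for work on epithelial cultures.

The transport measured for a self-associating amphiphile can depend on the solvent it arrives in. A screen run solely from plain water could therefore reject salts that release chloride when supplied in DMSO. No compound will be classified as inactive on aqueous data alone.

Primary measurements will use 5 mM stocks in neat DMSO, introduced into stirred vesicles with no aqueous predilution. The volume added will be (mol%/100) × lipid concentration × suspension volume / stock concentration, which is 40 µL for the opening dose of 10 mol%.

Higher doses will come from larger aliquots of the same stock, because its concentration can influence aggregation. Each volume will have a DMSO blank, and the onset of solvent leakage will define the maximum. Where possible, the series will extend well past 15 mol% to catch modest carriers. Blank-corrected efflux at 270 seconds will be fitted to the Hill equation, and salts will be ranked by the dose producing 50% efflux.

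Support for this default is limited to one chemical family, with mixed findings across laboratories. Certain members have comparable potency from DMSO and 95:5 water/ethanol in pH-gradient assays, and the contrast with plain water in electrode assays has no established explanation. Representative salts will thus be run from all three solvents in our assay, at an identical dose in one vesicle batch. Differences that survive blank subtraction will be recorded as dependence on delivery.

The racemates will be assessed separately, since they can form large aggregates even in DMSO and underperform the better enantiomer. We will look for missing signal by quantitative proton NMR at 5 mM against an internal standard.

Every potency will be reported with its stock solvent and concentration. The three selected salts will also be tested in any aqueous formulation that the culture work requires.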